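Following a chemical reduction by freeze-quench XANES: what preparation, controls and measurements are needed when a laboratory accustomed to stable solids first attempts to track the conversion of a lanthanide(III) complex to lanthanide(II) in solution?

First follow the reaction by UV-visible spectroscopy to choose five or six quench times. Check the expected shift too: Sm, Eu, Tm and Yb move 7 to 8 eV, whereas ions gaining a 5d electron often move 1 eV or less, making quantification difficult.

In a glovebox, prepare 5 to 10 mM solutions in dry 2-methyltetrahydrofuran, which forms a glass. Seal aliquots in Kapton-windowed cells, freeze immediately and ship in a dry shipper. Rehearse with your reduced solution, watching for bleaching. Reactions finishing within seconds need a rapid-mixing quench.

Measure L3 fluorescence at 100 K or below with an unfocused beam and a reference foil. Include precursor, fully reduced, air-exposed and solvent samples. Repeat short scans and move spots, because the beam itself can change oxidation states. Fit intermediate times as combinations of your frozen end members.

For tris-cyclopentadienyl Gd through Er or Lu, also watch the precursor's second-derivative minimum, 2 to 3 eV below the main peak, fade on reduction. Validate this qualitative check with known frozen mixtures.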